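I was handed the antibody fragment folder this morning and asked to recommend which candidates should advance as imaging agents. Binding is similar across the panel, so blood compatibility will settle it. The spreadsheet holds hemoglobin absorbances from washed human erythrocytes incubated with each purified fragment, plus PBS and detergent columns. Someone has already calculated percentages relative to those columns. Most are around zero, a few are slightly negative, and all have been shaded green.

My shortlist will only be as good as that zero, and the negative values bother me. If they exceed pipetting noise, cells fared better with a fragment than without it. That is plausible, since washed erythrocytes can lyse in bare PBS and protein can stabilize them. But then a fragment scoring zero might be doing enough damage to cancel its own protection. All I can currently say is that it is no worse than PBS.

I need to know how these cells behave with a harmless protein present, and no spreadsheet correction will tell me. I'll request a rerun including bovine serum albumin (BSA) in the fragments' buffer. The fragments are much smaller than albumin, so I want both molar and mass matches.

I'll score each candidate as 100 × (A_fragment − A_BSA) / (A_detergent − A_BSA), keeping PBS in its own column.

I shouldn't reject anything just for protecting less well than albumin, either. Borderline candidates get a dilution series and a second inert reference. Then I can write the recommendation.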